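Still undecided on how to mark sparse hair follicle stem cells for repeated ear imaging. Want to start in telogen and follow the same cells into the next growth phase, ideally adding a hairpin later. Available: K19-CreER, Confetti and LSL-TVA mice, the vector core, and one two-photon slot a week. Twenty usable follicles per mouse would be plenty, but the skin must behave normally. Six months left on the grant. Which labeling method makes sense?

Use K19-CreER with Confetti and low-dose tamoxifen. It labels resting cells without wounding the skin, and the colors help you separate neighboring clones. The TVA route fits poorly: RCAS needs dividing cells, so it would miss telogen stem cells, and plucking or wounding to get it in would alter the cycle you want to watch.

Try single intraperitoneal doses of roughly 25, 75 and 150 mg/kg in two mice each, aiming for one to three labeled cells per bulge. Both alleles recombine fairly inefficiently, so you may need repeat doses. Use the lowest that works, since tamoxifen can affect hair cycling, and allow a week for color to develop. Second telogen, around seven weeks of age, gives you a comfortable baseline, but ear follicles can rest for many weeks. Inducing before weaning and imaging from about three weeks catches a more predictable growth phase, and I'd choose that if you still need to breed the cross.

Map 30 to 40 follicles to finish with twenty, using blood vessels and follicle patterns as landmarks. Take stacks at 2 to 3 µm steps, starting near 940 nm, and check which colors your laser excites well. Clip the hair gently, since depilatory cream can irritate, and keep the other ear as an unimaged control. Weekly sessions will follow clones, but individual cells need daily or more frequent imaging at growth onset, so try trading slots for that week. Four to six mice is a reasonable first cohort.

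For the hairpin, ask the core about EnvA-pseudotyped lentivirus, which can infect resting TVA-expressing cells. Pilot it separately in K19-CreER, LSL-TVA mice with its own fluorescent marker, because Confetti and TVA will often recombine in different cells. Intradermal delivery may be inefficient and can itself disturb cycling, so include control-hairpin and uninjected skin. With six months left, start the Confetti imaging now and treat knockdown as pilot data for the renewal.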